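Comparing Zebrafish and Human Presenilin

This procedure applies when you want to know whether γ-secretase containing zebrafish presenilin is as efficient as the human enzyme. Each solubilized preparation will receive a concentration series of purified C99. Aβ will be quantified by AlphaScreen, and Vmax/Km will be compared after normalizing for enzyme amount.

1. Use C99 straight from purification. Efficiency reflects low-substrate rates, which frozen human C99 reportedly scatters in one AlphaScreen system, particularly past a week's storage. Zebrafish preparations need their own check.
2. If you must thaw substrate, run lowest-concentration triplicates with inhibitor blanks, because maximal activity and synthetic standards can miss the fault.
3. Read three twofold dilutions within the linear range against C99-matched standards to test proportionality.
4. If replicates and dilution-corrected values agree, proceed and confirm once with fresh C99. Otherwise, purify again.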